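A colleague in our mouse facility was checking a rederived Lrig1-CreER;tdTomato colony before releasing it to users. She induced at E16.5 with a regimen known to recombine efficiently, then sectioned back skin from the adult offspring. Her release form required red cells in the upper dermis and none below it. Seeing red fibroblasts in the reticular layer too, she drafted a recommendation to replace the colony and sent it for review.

The recommendation should be withdrawn, because a properly working colony could fail this form. Sparse induction labels mainly arrector pili and dermal papilla. Efficient induction labels those structures and papillary dermis, but also plentiful sheath cells, reticular fibroblasts and the occasional Sca1+ cell among the adipocytes. Her observation fits that broader pattern.

The test for leakiness is skin from age-matched mice of the same genotype that were never exposed to tamoxifen. She should section these alongside the induced animals at the same hair cycle stage. For every mouse and compartment, she should divide the number of red PDGFRα+ cells by the total number of PDGFRα+ cells, keeping the sheath apart from fibroblasts between follicles and mature adipocytes apart from stroma. Substantial label without tamoxifen would be grounds for concern, whereas reticular label after induction would not.

The revised form should list reticular label as expected without fixing a pass percentage. The evidence behind the pattern is limited, so the facility needs to establish its own range.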